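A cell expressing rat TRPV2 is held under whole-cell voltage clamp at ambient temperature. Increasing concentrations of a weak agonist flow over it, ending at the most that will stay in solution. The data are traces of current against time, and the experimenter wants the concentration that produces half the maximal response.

The natural first move is to read every response after a fixed time t. In a simple one-exponential picture, that reading is

I(t) = Iss(c) × [1 − exp(−t/τ)],

where Iss is the steady current at concentration c and τ is the response time. Because τ generally varies with c, the bracket warps the curve unless t exceeds roughly 3τ.

A usable measurement therefore needs both a large Iss and a manageable τ, and solubility prevents getting either by adding more agonist. Prior heat activation supplies the size, but room-temperature responses can remain too slow. Continued warmth addresses the speed.

The procedure follows from this. Apply one agonist-free ramp to about 60 °C at 5 °C/s, then hold 42 °C, below the heat threshold, while each ascending concentration plateaus. Subtract the primed warm baseline and fit Iss = Imax/[1 + (EC50/c)^h], with Hill coefficient h.

The resulting EC50 is specific to those conditions. Experimental support is slim, so verify that the traces flatten and the curve saturates. Agonists that already settle quickly need no heating.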